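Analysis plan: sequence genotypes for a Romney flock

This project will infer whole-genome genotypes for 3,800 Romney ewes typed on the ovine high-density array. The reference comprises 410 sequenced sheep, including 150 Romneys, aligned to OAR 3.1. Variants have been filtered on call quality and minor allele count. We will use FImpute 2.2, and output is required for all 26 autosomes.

The natural first attempt is to submit every filtered variant. However, chromosome 10 has dense sequence variation and sparse array coverage at 70–74 Mb, which can abort that whole chromosome. We will delete this interval from the reference, target and map files, renumber the indices and report it as untested.

Evidence for this failure is limited, so we will first check our own variant and marker counts per megabase against chromosome medians. Similar blocks elsewhere will be excluded only if they prevent completion. Otherwise they will carry a warning, since finishing does not ensure local accuracy.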